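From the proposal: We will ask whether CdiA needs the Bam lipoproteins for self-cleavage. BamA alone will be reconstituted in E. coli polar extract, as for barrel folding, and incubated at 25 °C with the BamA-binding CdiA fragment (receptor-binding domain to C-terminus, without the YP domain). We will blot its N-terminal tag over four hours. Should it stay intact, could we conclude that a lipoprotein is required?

Review: The membrane's credentials come from a different reaction from the one being measured. A protein with two roles may need different surroundings for each, so borrowed conditions can produce a blank that gets blamed on whatever was deliberately omitted.

Here the extract is proven for BamA as a folding catalyst. CdiA, however, appears merely to dock on BamA and then insert itself. Its cleavage is undetectable in this lipid, and the applicants would credit the lipoproteins with an effect of their own choice of bilayer.

Lipids that support folding by BamA need not support its use as a receptor. Among those examined, only saturated C10 to C14 phosphatidylcholines work, and DMPC works best. I ask that BamA be reconstituted in DMPC at about 600 lipids per protein, with 2.5 µM BamA and 1 µM CdiA in the reaction. Empty liposomes should run alongside. Expect roughly a tenth cleaved without receptor and over 70% with BamA alone, which would show that the lipoproteins are dispensable in this assay.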